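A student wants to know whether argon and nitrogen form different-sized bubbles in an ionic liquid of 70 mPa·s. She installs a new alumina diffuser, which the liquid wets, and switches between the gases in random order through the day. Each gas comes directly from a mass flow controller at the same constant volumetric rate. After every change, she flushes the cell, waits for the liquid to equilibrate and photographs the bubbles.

**1. What is the usual design, and when does it fail?**
Randomizing guards against drift, but fails if one condition involves oscillatory flow in a viscous, wetting liquid. The diffuser then keeps making smaller steady bubbles, possibly until dried, so all steady baselines must come first.

**2. Does that apply here?**
No. Both gases flow steadily, and her new diffuser has never experienced oscillation.

**3. How should she proceed?**
She should keep the random order and compare number-mean diameters between gases, judging the difference against the scatter among repeated recordings.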